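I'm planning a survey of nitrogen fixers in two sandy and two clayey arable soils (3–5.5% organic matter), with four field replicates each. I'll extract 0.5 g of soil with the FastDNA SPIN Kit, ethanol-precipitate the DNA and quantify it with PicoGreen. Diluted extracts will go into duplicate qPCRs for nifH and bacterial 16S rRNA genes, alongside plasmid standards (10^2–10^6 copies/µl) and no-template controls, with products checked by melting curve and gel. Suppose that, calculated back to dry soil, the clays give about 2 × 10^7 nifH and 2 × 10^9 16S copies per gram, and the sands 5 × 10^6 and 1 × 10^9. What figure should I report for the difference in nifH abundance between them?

Report about fourfold more nifH copies per gram of dry soil in the clays, 2 × 10^7 against 5 × 10^6, or 0.6 log units. Give each soil's mean and its spread across the four field replicates too, since each texture is represented by two soils.

Humic substances carried through extraction can suppress qPCR, but to create this gap they would have to delay the sand reactions by about two cycles more than the clay reactions. That is unlikely with these ordinary arable soils, because you are purifying the DNA on silica and diluting it before amplification. Clays also tend to hold more organic matter, so any remaining inhibition would more probably narrow the gap. Your 16S counts are in the usual range for both textures, with no hint of badly suppressed reactions.

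Alongside the fourfold figure, give nifH relative to 16S, which is 1% in the clays and 0.5% in the sands. The clays thus have twice as many bacterial 16S copies and a further twofold enrichment in nifH.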